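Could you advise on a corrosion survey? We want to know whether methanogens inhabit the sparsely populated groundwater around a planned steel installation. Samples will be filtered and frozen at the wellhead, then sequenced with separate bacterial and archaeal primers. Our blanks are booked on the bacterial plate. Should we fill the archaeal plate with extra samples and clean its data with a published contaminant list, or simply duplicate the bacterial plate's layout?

Most people would worry about growth during transport, but freezing at the wellhead takes care of that. My concern is that tools developed for one class of target would be vouching for another. Whatever such a tool cannot respond to gets recorded as absent. Chemists meet this when they track excited molecules by knocking out electrons with light: an intermediate can go unseen, possibly because the pulse lacks the energy to ionise that particular state.

Your unseen state would be archaeal contamination. Bacteria-specific primers cannot reveal it in the blanks, and published lists rest mainly on bacterial surveys. Yet extraction blanks can contain methanogens. Under your first option these would survive cleaning, and you might attribute a corrosion hazard to the groundwater without grounds.

Duplicate the layout, because a claim of residence needs controls that can detect archaea, even when the chemistry suits them. Make sure that it includes field, service water, extraction and no-template controls, and sequence them whether or not they give bands. Compare counts and prevalence of each methanogen variant before filtering. Those comparably represented in controls are possible contaminants, while those recurring only in groundwater are probable residents.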